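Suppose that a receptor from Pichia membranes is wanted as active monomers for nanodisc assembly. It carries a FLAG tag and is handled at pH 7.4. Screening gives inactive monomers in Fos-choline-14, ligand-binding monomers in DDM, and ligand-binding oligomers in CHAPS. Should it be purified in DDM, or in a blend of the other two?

Two detergents with opposite failings invite blending, and a blend needs balancing, because too much of either may restore its failing. Melatonin receptor MT1 is such a case. A little CHAPS, 0.1%, preserves its binding in Fos-choline-14, but CHAPS-rich mixtures bring back oligomers, probably through incomplete dissolution. Fos-choline-14 must therefore at least match CHAPS by weight.

That balancing act arises only when no single detergent delivers both properties. Here the screen includes one that does, since the receptor in DDM is monomeric and binds ligand. A second detergent would have nothing to correct. Extract in DDM, keep it above its critical micelle concentration through both columns, and collect the monomer peak for nanodisc assembly.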